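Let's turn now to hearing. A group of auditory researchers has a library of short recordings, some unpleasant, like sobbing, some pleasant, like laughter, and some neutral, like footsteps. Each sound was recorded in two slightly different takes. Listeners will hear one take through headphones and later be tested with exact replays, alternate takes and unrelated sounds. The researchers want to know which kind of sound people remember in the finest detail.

Most of us would ask "old or new?" and award a point whenever an alternate take is called new. But imagine two listeners. One thinks, "That laugh was longer before." The other recalls no laugh at all. Both get the point. Matching the takes acoustically won't separate those listeners, and neither will asking how confident they are.

So first, and this matters most, let them answer "similar." Read everyone the same script: old means identical, similar means resembling a studied recording, and new means completely new.

Second, put unrelated sounds in every category, so each has its own guessing baseline.

Third, for each listener and category, take P(similar | alternate) − P(similar | unrelated). That is your lure discrimination index. Compare the categories with a repeated-measures analysis.

Fourth, score recognition separately, as P(old | replay) − P(old | unrelated).

Fifth, report P(new | alternate) − P(new | replay) for continuity with two-choice work. Expect it to shrink considerably with three choices, and don't read it as success. It can put your categories in the opposite order.

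Sixth, inspect the whole response table. If alternate footsteps seldom get "similar," where did the answers go? Extra "old" answers suggest confusion with the original, while extra "new" answers suggest it wasn't retrieved. If exact replays often get "similar," your listeners may be using it to mean "unsure."

Finally, sobbing may simply be more arousing than laughter. Have other people rate valence and arousal for every clip, including the unrelated ones. Within each valence, compare high- and low-arousal halves matched on valence ratings.

The logic carries over to sounds, but the evidence is narrow, resting on pictures and young adults tested immediately. Brief exposures may yield no emotional advantage, so pilot your clips and score them both ways. And remember that neither score directly measures neural pattern separation.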